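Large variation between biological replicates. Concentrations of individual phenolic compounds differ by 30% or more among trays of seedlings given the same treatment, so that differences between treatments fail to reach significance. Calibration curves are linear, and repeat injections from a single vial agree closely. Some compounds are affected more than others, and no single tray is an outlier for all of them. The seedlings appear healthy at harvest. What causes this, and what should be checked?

The likeliest cause is uneven growing conditions or developmental stage among trays. Individual phenolics respond differently to light, temperature, water and age, which fits your compound-specific scatter. However, repeat injections test only the instrument, so sample preparation remains a suspect.

First, extract three to five portions of one well-mixed powder independently. Agreement within about 10% points to the trays or harvesting, while larger scatter points to extraction.

1. Check the growing conditions. Map light and temperature at canopy height and plot concentrations against tray position. Standardise sowing density, water by weight and randomise treatments within blocks.
2. Check the sampling. Harvest at the same stage and time of day, pooling 20 to 30 seedlings from across each tray. Keep cutting height constant, since stems and cotyledons differ in composition, and remove seed coats. If germination is staggered, early and late seedlings may differ in phenolics even at the same stage, so a varying mix adds scatter. Sample them separately and, if they differ, include cohort as a factor, with tray as a random effect.
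3. Check for degradation, especially if caffeic acid derivatives vary most. Freeze tissue immediately in liquid nitrogen, freeze-dry without thawing, mill finely and extract for a fixed time in cold 70 to 80% methanol with 0.1% formic acid.
4. Check integration if the worst compounds are small or crowded peaks, whose interferences can differ between samples.

If the variation persists, add trays. At 30% variation, detecting a 50% increase typically takes seven to ten per treatment. Analyse log concentrations with block in the model.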